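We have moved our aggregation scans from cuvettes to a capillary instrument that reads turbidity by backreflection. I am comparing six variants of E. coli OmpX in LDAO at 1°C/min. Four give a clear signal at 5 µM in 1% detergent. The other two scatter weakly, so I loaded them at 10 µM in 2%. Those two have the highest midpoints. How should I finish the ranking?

Rerun all six at identical protein concentration, LDAO concentration and heating rate. Doubling both ingredients preserves their ratio but can itself raise the midpoint. Apparently, added detergent protects more than added protein harms, even when micelles are already plentiful.

Evidence for this is narrow, so test one variant in your capillaries. Load 5, 10 and 25 µM in 1% LDAO, then 2.5, 5, 10 and 20 µM in 0.5, 1, 2 and 4%, respectively. Plot midpoint against protein for each series separately, since the first may fall while the second climbs.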